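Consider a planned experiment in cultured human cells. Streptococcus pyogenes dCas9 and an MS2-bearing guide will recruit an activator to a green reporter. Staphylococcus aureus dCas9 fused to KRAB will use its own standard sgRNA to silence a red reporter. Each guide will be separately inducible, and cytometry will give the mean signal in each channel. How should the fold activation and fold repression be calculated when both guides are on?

Begin with what produces each signal.

1. Measured fluorescence is cellular background plus reporter output. Subtract the signal of reporter-free cells, after correcting for spectral overlap, and call the results G and R.

2. Each reporter's output depends on the complex bound to it. Write G = G₀ × A and R = R₀ / F, where G₀ and R₀ are the outputs with neither guide induced, A is fold activation and F is fold repression.

3. To attribute A to the activating guide alone, we need the repressing guide to leave activation unchanged. Allow for a departure by writing G = G₀ × A × I when both are induced. The factor I equals one if there is no interference.

4. Ask when I falls below one. In E. coli reporters where an MS2 scaffold RNA and a plain sgRNA share dCas9, inducing the sgRNA strongly lowers activation even without a target. The cause is unsettled. The remedy there is to give both guides the same scaffold and repress from downstream of the promoter. Results differ between labs, so such circuits need checking with the repressor induced and uninduced, with and without its site.

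5. Apply that condition to this design. The two Cas proteins are orthogonal, meaning that each loads its own kind of guide. No dCas9 is shared, and the interference is reportedly absent in mammalian systems built this way. We therefore take I as one, and have no reason to alter either scaffold.

6. The usual ratios follow. With both guides induced, A = G / G₀ and F = R₀ / R. The routine single-guide wells let you check this in your own cells, because green with both guides divided by green with the activator alone estimates I.

Keep each protein's own guide design, and report the ordinary background-corrected fold changes.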